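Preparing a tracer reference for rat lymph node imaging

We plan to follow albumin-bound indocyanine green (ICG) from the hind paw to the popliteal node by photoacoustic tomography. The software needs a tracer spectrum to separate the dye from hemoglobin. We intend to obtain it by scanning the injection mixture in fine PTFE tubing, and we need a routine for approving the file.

A tube scan can misrepresent a dye. Plain ICG in narrow PTFE appears as a ring, with bands more alike in height and roughly 20 nm redder than in a cuvette. Whether albumin-bound ICG follows suit is unsettled, so begin with this check.

1. Bring tracer, copper sulfate and nickel sulfate to a peak optical density of 1 per centimeter. Record their cuvette spectra, A(λ), to give each an independent benchmark.
2. Scan all three and a water blank together in identical tubing, so that they share the same conditions.
3. View each cross-section. A ring suggests dye on the wall, although a filled disc alone does not validate the spectrum.
4. Take each tube's background-subtracted mean, S(λ), and calculate P(λ) = S(λ) × A_copper(λ) / S_copper(λ) to remove the shared instrument response.
5. Compare nickel's P with its A first, because copper agrees automatically.
6. If nickel and the tracer both keep their cuvette shapes, approve the file for these conditions. If only nickel does, the difference belongs to the sample, so reject the file and leave the calibration untouched.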